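# Siglec blocking when counting B cells with sialylated polysaccharide probes

When you count antigen-specific B cells with probes that carry sialic acid, watch for binding through receptors other than the B cell receptor. In human peripheral blood mononuclear cells (PBMCs) stained with group B Streptococcus (GBS) polysaccharide–streptavidin multimers, a substantial population of B cells binds more than one serotype. These cells appear despite lineage gating and two-colour labelling, so accepting every double-positive B cell would count them as serotype-specific.

This happens partly because of Siglecs, the sialic acid receptors, especially Siglec-9. They probably bind the capsule's terminal α2,3-linked sialic acid.

After Fc blocking and surface staining, block with 10 µg/mL anti-Siglec-9 (R&D Systems MAB1139-100) in FACS buffer. Then stain with GBS multimers at 2.5 µg/mL for 30 minutes on ice. Expect fewer multi-serotype cells, but don't count on eliminating them. Any that remain might reflect other receptors, or B cells recognising a contaminant or epitope shared by the preparations.

Give each serotype its own pair of fluorochromes, and count only cells positive for exactly that pair and negative for every other probe colour. Report multi-serotype cells separately. This gate already excludes them, so blocking may or may not change your serotype-specific counts.

To check, split one sample three ways: no block, 10 µg/mL isotype control and 10 µg/mL anti-Siglec-9. A fall in multi-serotype cells only with anti-Siglec-9 supports a role for Siglec-9 in your samples. An equal fall with the isotype suggests a non-specific antibody effect. No fall could mean other Siglecs, another source or an ineffective block. If multi-serotype cells fall while single-serotype counts stay the same, the block adds little to the gate, though that doesn't prove the counted cells are specific.

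Don't assume that the problem or the remedy carries over to other sialylated glycans, probe formats, tissue B cells or species. Run the same check first, including with a new GBS preparation.

Pneumococcal multimers work without a Siglec block, giving mostly single-serotype B cells and specific counts with the exact two-colour gate. Sialic acid is a likely reason for the difference, but not an established one, as polysaccharide size, source, dose, donors and staining conditions also differ. Running both side by side on the same cells under matched conditions will settle whether the probes themselves are responsible.

For GBS multimers on human PBMCs, block Siglec-9 and count only exact two-colour cells. For other sialylated probes, keep that gate and let the split sample decide whether to block Siglec-9.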